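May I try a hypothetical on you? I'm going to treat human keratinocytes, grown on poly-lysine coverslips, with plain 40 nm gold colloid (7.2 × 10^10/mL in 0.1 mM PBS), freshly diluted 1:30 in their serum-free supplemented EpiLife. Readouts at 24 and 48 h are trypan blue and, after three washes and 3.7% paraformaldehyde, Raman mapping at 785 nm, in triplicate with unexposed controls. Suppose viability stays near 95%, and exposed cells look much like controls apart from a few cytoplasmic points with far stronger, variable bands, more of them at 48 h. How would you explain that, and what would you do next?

Ordinary Raman mapping assumes that intensity follows the amount of material present. Gold breaks that assumption locally, because molecules in the gaps between particles scatter enormously more strongly. Single 40 nm spheres resonate near 530 nm and enhance weakly at 785 nm, whereas clusters enhance strongly there.

Could those clusters have formed in the medium? Bare colloid can aggregate at physiological salt, although yours is dilute, about 2.4 × 10^9/mL, and supplement proteins should coat it. Some clumping would change the delivered size and dose without changing the explanation for the bands. Surface-bound clusters could also look cytoplasmic, especially with poly-lysine, but those stuck to the coverslip should appear between cells too.

Your likeliest explanation is surface-enhanced Raman scattering from gold that has been endocytosed and concentrated in endosomes or lysosomes, accumulating through 48 h without appreciable loss of membrane integrity. The bands vary because each hotspot samples a few neighbouring molecules, so they don't indicate damage or cell-wide biochemical change.

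Next, I'd take z-stacks and use electron microscopy to confirm clusters inside vesicles, and check gold in cell-free medium for a red-shifted absorbance over 48 h. Analyse the hotspots separately from the ordinary spectra, using low laser power.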